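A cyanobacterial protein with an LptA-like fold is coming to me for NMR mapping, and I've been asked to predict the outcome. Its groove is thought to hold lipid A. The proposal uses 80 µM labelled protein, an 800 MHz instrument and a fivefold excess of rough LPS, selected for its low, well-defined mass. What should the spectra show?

My first thought is a stripe of shifted residues along the groove. But that assumes a fivefold excess in practice as well as on paper, and this ligand gets its tidy mass by lacking its most water-friendly part. When a compound disperses poorly, its partner samples only a fraction of it, and the averaged signal stays close to that of the unbound state.

So I may see nothing, even if the groove does bind lipid A, and we might wrongly decide that the fold serves another purpose here. Transport proteins from E. coli can be unresponsive to rough LPS even in detergent. That is thin ground for predicting a distant relative, so I'd believe no blank until I had tried smooth LPS.

Better to lead with it, then, and let the O-antigen carry the lipid into water. I'll titrate purified smooth LPS from about 0.1 mg/mL in matched, detergent-free buffer, plotting intensities relative to the free protein alongside positions. A whole domain dimming at 0.2–0.5 mg/mL, as happens with some proteins, would probably mean micelle binding and wouldn't pinpoint the groove. Otherwise I'll continue to about 0.8 mg/mL. If the E. coli behaviour carries over, that should give small shifts, grouped on the structure and still growing at the last addition.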